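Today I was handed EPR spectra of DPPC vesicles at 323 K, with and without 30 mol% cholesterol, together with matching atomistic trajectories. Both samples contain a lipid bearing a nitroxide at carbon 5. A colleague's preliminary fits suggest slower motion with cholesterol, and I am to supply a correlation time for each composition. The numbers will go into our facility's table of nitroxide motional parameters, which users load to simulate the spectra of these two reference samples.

Whose motion do these numbers have to describe? Trouble arises when a label stands in for the lipids around it. In simulated fluid DPPC, cholesterol can slow this nitroxide about twofold while the unlabelled segment gains order with almost no change in correlation time. A cone model with fixed diffusion misleads there too, predicting a faster host. Findings differ among labs, so anyone wanting host times should check the unlabelled chains directly.

This table, though, describes the nitroxide and will be used to reproduce its own spectra. Nothing is being transferred to the host, so the ordinary probe analysis is right.

I will take the unit vector u along the cross product of the two N–C bonds and average P2(u(0)·u(t)) over probes and time origins. Once the curve levels off, I can fit (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S² and tabulate S alongside wτ1 + (1 − w)τ2. Then I will predict converged spectra and compare them with the recorded ones. If they agree, the slowdown goes into the table as it stands.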